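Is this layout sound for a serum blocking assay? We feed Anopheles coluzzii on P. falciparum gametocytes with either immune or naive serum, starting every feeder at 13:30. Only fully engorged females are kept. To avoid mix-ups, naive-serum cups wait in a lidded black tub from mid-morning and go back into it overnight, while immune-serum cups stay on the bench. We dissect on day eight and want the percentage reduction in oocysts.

The black tub is the detail that matters, because it keeps only your controls dark before and after the meal. In An. coluzzii, darkness over that period raises both the proportion infected and the number of oocysts. An inactive serum could thus appear to block transmission. Starting the feeders together and picking engorged females will not protect you, since the effect occurs at the same hour and with similar meal sizes.

Separate the sera with coloured labels, and run the assay as follows.

1. Put every cup in darkness at 10:30, three hours before feeding. Cover all of them with foil during the meal, and sort all groups under the same light for the same time.
2. Keep every cup in an opaque container for about 18 hours afterwards, then resume the normal 12:12 cycle.
3. If you need several tubs or shelves, use identical tubs and place both sera in each. Check the temperature and humidity inside.
4. Measure the lighting effect in your own colony. Over several feeds, divide one cohort and culture between dark and lit cups in a single incubator, and compare meal sizes in a subsample.
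5. Use a binomial model for prevalence and a negative binomial model for counts, adding zero inflation if required. Make serum a fixed effect, along with lighting where you varied it, and make feed and cup random. Look at the effect within each feed.
6. Report 100 × (1 − immune/naive) for both outcomes, because prevalence saturates as counts rise. Show the control values too, which should reach 50% prevalence and five oocysts per midgut.

Any feeds already run your way need repeating, as no model can separate serum from tub. The evidence rests on one colony and parasite strain in one laboratory, and nobody knows which part of the dark period matters most, so match all of it.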